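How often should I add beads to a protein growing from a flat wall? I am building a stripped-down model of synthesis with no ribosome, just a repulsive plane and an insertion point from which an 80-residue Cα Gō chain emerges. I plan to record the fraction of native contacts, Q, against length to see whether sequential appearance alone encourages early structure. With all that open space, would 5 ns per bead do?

Most people would pick the fastest numerically stable rate and reason that any structure they see would only be stronger with more time. That reasoning fails for a Gō model of CI2 in a rigid, repulsive ribosome tunnel, where overly fast growth produces extra native contacts.

Your wall is a different geometry, but open space does not guarantee an exemption. Crowding in the tunnel is one possible cause. Another is that insertion compresses the chain or leaves it unrelaxed near the growth site, and you still have an insertion point. Slowing down deals with either.

Calibrate the model to the experimental folding free energy by scaling contact energy and dihedral barriers together, and measure its refolding time. Then start from this estimate:

Interval = real time per residue × (simulated refolding time / experimental refolding time).

Run about 50 trajectories at that interval and about five at ten times that interval. Overlay mean Q at each length, and slow down and repeat if they differ beyond sampling uncertainty. Use the interval that passes, even if it is far longer than 5 ns.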